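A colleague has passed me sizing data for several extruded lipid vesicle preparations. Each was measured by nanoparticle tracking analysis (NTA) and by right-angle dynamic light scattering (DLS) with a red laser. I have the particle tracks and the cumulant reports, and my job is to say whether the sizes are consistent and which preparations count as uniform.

My key decision is to leave NTA weighted by number. Thin-shell intensity conversion is tempting, but it barely helps the means and tends to leave relative variance roughly 40% beneath the DLS polydispersity index, probably by muting both tails. Mixed sizes would then pass as uniform.

I will obtain each distribution by iterative maximum likelihood, check its mean against the cumulant diameter, and check variance/mean² against the index. I will judge uniformity from both widths. This pairing rests on limited evidence, so I will see whether it holds across our replicates.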